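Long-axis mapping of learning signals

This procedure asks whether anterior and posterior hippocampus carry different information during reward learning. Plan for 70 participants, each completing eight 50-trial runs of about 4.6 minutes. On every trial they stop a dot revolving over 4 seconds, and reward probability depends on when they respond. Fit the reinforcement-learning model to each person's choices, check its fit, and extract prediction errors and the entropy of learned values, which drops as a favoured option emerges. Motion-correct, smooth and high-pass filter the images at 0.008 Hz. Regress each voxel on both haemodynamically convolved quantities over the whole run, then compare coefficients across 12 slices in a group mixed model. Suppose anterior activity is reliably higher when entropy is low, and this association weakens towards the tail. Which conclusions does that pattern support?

Since entropy tends to fall through a run, anything else that changes slowly, such as fading novelty or scanner drift, could borrow its coefficient. It helps to follow what actually reaches the regression. A run lasts about 276 seconds, and your filter removes periods longer than about 125 seconds, or roughly 23 trials. Most of any run-long drift is therefore discarded, along with the slowest part of the entropy response. What remains is mainly the quicker changes, whose timing depends on each person's choices and rewards.

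A sharp start-of-run transient could survive, but it would have to track those changes well enough to dominate across eight runs. Fading novelty also predicts the wrong sign, since anterior activity would be highest early, when entropy is high. A rising response remains possible, and adding trial-position terms would check it, but I would not expect it to explain the pattern. Do filter the regressors identically to the images. Otherwise they retain variance that the data have lost, which shrinks coefficients, although by a broadly similar proportion in every slice.

The signal then passes through smoothing and slice averaging. The thin tail mixes more with surrounding tissue, which could dilute its coefficients. To create the whole gradient, that dilution would have to be substantial and should weaken other responses too. Signal dropout tends to be worse anteriorly, which works against your pattern. Your prediction-error coefficients offer a useful comparison, because preserved or stronger posterior responses would argue against a general loss of sensitivity.

Given a reliable entropy-by-position interaction, you can conclude that anterior hippocampal activity tracks the emergence of a favoured option more strongly than posterior activity does, with prediction error accounted for. That supports functional differentiation along the long axis, chiefly for changes faster than about two minutes. It does not show that the region computes entropy or causes exploitation, and a complementary posterior role needs its own evidence from the prediction-error gradient.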